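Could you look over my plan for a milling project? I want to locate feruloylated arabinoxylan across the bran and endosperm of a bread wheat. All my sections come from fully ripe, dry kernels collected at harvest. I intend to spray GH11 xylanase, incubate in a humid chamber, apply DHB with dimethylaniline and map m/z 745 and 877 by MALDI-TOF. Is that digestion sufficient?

Yes, it is. Those two masses become misleading in young grain, where heavy acetylation produces strong peaks at 743 and 875 whose M+2 isotopes bury the faint feruloylated signal. Such tissue needs acetylxylan esterase alongside the xylanase. Your kernels are all mature, and xylanase alone works for detecting feruloylated oligomers at that stage.

Go ahead with about 5 U/mL xylanase at 0.3 µL/mm², and incubate for three hours at 40 °C in saturated humidity. Then apply your matrix and map both ions relative to the nonferuloylated oligomers.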